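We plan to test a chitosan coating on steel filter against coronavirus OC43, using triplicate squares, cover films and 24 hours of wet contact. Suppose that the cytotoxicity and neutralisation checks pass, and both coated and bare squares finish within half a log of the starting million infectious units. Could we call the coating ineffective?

Best answer: Yes, under those conditions. Your baseline is a material that might act on its own, and a control that produces the sought effect conceals it in the treatment. In red-cell assays, buffer alone can burst cells that added protein probably protects, so subtraction hides real damage.

Some steel filter likewise removes four to five logs of OC43 in a wet day, making good coatings look idle. But that requires the bare squares to lose virus, and yours would keep nearly all of it on a log scale, with plenty of range remaining.

Use the ordinary ISO 21702 calculation. Subtract the coated mean log titre from the bare one, give the confidence interval, and report little or no activity against OC43 during wet contact.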